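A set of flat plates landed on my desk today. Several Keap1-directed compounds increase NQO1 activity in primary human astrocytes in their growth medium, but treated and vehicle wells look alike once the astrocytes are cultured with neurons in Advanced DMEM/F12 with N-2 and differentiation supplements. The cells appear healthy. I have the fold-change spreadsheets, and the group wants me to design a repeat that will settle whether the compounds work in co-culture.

Test another basal medium, starting with Neurobasal plus B-27, before repeating anything at scale. My reason is that the present base can activate astrocytic Nrf2 so strongly that these drugs have nothing left to add. Fold changes conceal this because the denominator has risen as well. A larger repeat would just estimate a ratio near 1 more precisely. Nor would I begin by stripping supplements, since the elevation needs neither cAMP nor GDNF, or even neurons.

I'll compare astrocyte-only wells in growth medium, the current medium and the replacement, keeping density and exposure time as in co-culture. After about 30 hours with vehicle or 40 µM dimethyl fumarate, I'll read NQO1 within the assay's linear range. A usable medium keeps its vehicle activity close to that in growth medium and still allows clear induction. Any elevated baseline should fall with Nrf2 siRNA and persist with control siRNA.

The evidence for the replacement is thin, so I must see our neurons differentiate and the co-culture respond in it before I size the repeat.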